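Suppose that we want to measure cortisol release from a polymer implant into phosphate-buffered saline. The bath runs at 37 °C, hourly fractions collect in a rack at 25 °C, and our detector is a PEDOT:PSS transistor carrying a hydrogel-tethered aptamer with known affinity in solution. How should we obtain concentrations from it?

Known affinity guarantees only the first link between recognition and signal. When a later link fails, real activity reads as zero. Drug screens against Theileria meet this problem when a compound depletes the parasite without slowing the host cells whose growth is being scored.

For neutral cortisol, the later link is probably a conformational change in the aptamer. Without one, an implant that releases well would appear to release nothing. It is a particular property of these sensors that temperature can extinguish the response or turn it around while binding goes on, so bath and rack may give opposite answers, or one may give none.

First titrate standards from 18 to 37 °C, with triplicates and a nonbinding strand. Choose a reading temperature away from any silent range, and bring all standards and fractions to it. Fit the signed change S to obtain the plateau Smax and apparent dissociation constant K. Below saturation, calculate c = K·S/(Smax − S), using only parameters from that temperature.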